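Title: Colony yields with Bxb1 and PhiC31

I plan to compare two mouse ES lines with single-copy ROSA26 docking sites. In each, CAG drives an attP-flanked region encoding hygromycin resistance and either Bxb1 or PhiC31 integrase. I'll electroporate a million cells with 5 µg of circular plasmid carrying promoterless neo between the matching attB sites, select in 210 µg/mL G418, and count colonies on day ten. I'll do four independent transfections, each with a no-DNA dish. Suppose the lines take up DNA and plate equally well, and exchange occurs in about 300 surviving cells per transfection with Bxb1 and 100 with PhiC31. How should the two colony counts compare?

The important detail is that neo has no promoter. Recombination at the dock places it behind CAG, whereas plasmid that stays episomal or integrates at an arbitrary position will usually confer no lasting resistance.

A random insertion could still capture an endogenous promoter, and the no-DNA dishes would not reveal this, because they only test whether G418 kills untransfected cells. Such an event, however, requires both stable integration of circular plasmid, which is inefficient, and a position and orientation that give enough neo expression. As a rough estimate, a million electroporated cells might yield tens to a few hundred random integrants, of which only a few percent would express neo. That suggests somewhere between zero and ten background colonies, with similar numbers in both lines because uptake and plating are equal.

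Ten extra colonies per dish would give 310 versus 110, a ratio of 2.8. To pull the ratio down to two, background would have to contribute about 100 colonies per dish, as many as PhiC31 exchange itself. That is well beyond what this promoterless donor should produce.

Expect about 300 colonies with Bxb1 and 100 with PhiC31, a roughly threefold difference, with the no-DNA dishes clear by day ten. Counting variation alone will be around ±17 and ±10 colonies per dish, and although transfections will vary somewhat more than that, four replicates should resolve the difference comfortably.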